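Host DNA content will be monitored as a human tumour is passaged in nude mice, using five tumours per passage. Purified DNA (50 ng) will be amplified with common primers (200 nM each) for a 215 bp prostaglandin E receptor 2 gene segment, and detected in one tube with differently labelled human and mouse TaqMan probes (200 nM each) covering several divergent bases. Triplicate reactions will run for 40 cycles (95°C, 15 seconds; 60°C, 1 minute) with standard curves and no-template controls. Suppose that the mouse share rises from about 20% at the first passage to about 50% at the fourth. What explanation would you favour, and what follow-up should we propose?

Going from 20% to 50% mouse is a fourfold rise in the mouse-to-human ratio, or about two cycles of relative shift, so any artefact would need to be substantial.

The two templates do compete for primers. However, 50 ng contains roughly 15,000 target copies, against about 2 × 10^12 molecules of each primer in an assumed 20 µL reaction. Exhaustion takes around 27 doublings, and threshold crossing should come a few cycles earlier. Competition can suppress a very rare species, but should matter little at ratios between 1:4 and 1:1. A fixed efficiency difference would also affect every passage alike.

The tumour could instead be losing copies of this locus. Halving the copies per human cell would move 20% only to about 33%, so explaining the whole rise would require losing three quarters of them, which is unlikely within three transfers.

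A mouse tumour or lymphoma could be taking over, but that would usually progress towards nearly pure mouse DNA, often in one transplant lineage. A 50% share is well within reach of ordinary stroma and leukocytes, which contribute a whole genome each despite their small size.

I would favour a real increase in host cells, as mouse fibroblasts, vessels and immune cells replace remaining human stroma and accumulate. Propose histology on early and late passages with a human-specific nuclear marker and mouse CD45, CD31 and fibroblast markers, comparing similarly sized tumours. Add defined DNA mixtures and a second locus on another chromosome, and follow later passages for a plateau, which would support stromal recruitment over host tumour outgrowth.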